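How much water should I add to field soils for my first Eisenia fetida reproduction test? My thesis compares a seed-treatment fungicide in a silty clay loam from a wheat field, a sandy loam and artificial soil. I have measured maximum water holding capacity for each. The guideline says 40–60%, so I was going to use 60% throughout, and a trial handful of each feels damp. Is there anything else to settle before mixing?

Set them to the same suction, because neither percentage nor feel tells you what water the worms can get. At 60%, a silty clay loam can be around −1,600 hPa, whereas artificial soil at 55% is near −40 hPa (pF 1.6). Such dryness can stop cocoon laying even in controls.

Ask a soil physics lab for retention curves covering pF 0 to at least 2.5, on triplicates packed like your vessels. Find your artificial soil's suction at 55%, and read each field soil's volumetric water content there. Multiply by water density over dry bulk density, subtract existing gravimetric moisture, and multiply by dry mass. That is your addition, fungicide solution included. It may bring you to 65–80% of capacity, which you should simply report.

If you cannot get curves, start the sandy loam near 70% and the finer soil near 75%. Let worm-free vessels stand for two days, then adjust with a tensiometer.

This target has been tried in few soils, so see whether your controls give similar juvenile counts.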